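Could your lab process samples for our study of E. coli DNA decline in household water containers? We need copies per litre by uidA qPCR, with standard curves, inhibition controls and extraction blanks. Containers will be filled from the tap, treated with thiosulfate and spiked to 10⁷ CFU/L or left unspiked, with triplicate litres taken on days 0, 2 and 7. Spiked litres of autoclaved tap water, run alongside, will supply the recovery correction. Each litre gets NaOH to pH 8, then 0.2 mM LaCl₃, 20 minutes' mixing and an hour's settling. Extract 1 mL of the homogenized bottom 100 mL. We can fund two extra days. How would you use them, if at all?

The qPCR counts uidA copies extracted from one millilitre of settled slurry. To turn that into copies per litre of container water, you need the fraction that was captured, settled and extracted. Your correction measures that fraction in autoclaved water and applies it to water that was never autoclaved.

Much of the chain is covered. Standard curves calibrate the count, inhibition controls address lanthanum carried into the reaction, and blanks and unspiked containers reveal background. Thiosulfate removes residual chlorine, and 10⁷ CFU/L gives ample starting signal.

But what makes the floc? At pH 8, lanthanum precipitates largely with the carbonate and any phosphate that the water supplies. Autoclaving drives off carbon dioxide and can deposit calcium carbonate, taking phosphate with it. Restoring the pH with NaOH does not restore those ingredients. The recovery litres could therefore form a different amount or kind of floc from the samples, and how different depends on your supply.

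Would that cancel in a decline curve? A constant error would cancel from ratios, though it would still bias copies per litre. Stored water also exchanges carbon dioxide and supports growth, so recovery may shift over the week and imitate or mask decline. Triplicates would share that error, and inhibition controls cannot see DNA that was poured away.

The useful comparison is thus between waters, both fresh and aged, and your unspiked containers can supply the right material.

We would spend the two days before the main study, one on fresh thiosulfate-treated tap water and one on the same water stored for seven days. Each day, we would spike triplicate litres immediately before flocculation, alongside autoclaved litres, and calculate recovery against a direct extraction of the inoculum. If the two waters agree at both ages within the error you can accept, we would keep your correction. If they differ, we would use freshly spiked litres from the unspiked containers as the recovery controls at every time point. If recovery there is very low or erratic, we would replace the flocculation step before starting.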